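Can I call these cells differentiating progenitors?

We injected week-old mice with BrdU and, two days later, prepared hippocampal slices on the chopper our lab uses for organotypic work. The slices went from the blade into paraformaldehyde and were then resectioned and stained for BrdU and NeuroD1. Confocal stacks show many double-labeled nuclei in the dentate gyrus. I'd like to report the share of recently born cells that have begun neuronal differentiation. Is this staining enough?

It is, and the ordinary colocalization analysis applies. The concern with NeuroD1 belongs to slices that spend days in culture, whose total NeuroD1 mRNA can stay high after most granule cell production has stopped. Yours were fixed as soon as they were cut. Each nucleus therefore shows its state in the living pup, where NeuroD1 is a sound marker of neuronal differentiation.

Sample fields systematically across the dentate gyrus, keeping acquisition settings and thresholds constant. Identify BrdU-positive nuclei with the NeuroD1 channel hidden, then reveal that channel and score each one. Inspect orthogonal views so that two overlapping nuclei are not mistaken for one double-labeled cell.

For each mouse, calculate 100 × double-positive nuclei / all BrdU-positive nuclei. Present the mean and spread across mice, since fields from one animal are not independent. You can describe the result as the percentage of labeled cells expressing a neuronal differentiation marker two days after injection. You do not need to replace NeuroD1 to support that statement.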